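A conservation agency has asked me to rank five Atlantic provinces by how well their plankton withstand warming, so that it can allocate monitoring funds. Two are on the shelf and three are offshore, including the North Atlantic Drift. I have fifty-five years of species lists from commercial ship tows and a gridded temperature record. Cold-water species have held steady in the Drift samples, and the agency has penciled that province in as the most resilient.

Ordinarily I would score community change against each province's warming, controlling for latitude and month, but that assumes the sampled water warmed with its province. Offshore, the discrepancy can be as large as the warming itself, or larger. Drift tows may well have encountered cooling, in which case steady cold-water species would say little about resilience. Routes creeping toward colder longitudes could do this, adding a bias of about the gradient times the yearly displacement. Movement toward warmer water could exaggerate warming instead.

So my ranking has to wait for a check in every province. I will start by drawing two sets from the temperature record: the cells and months towed, grouped and weighted as in my community scores, and all cells and months. Wherever ice or untraveled water covers much of a province, I will trim its boundary and my claims.

Next I will give both sets an identical model, temperature = month effect + a × centered latitude + b × year + error. Comparing b and its interval between the sets is the decisive step. I will look at monthly means separately, since matching seasons cannot vouch for matching trends, and a steady offset need not distort them. I expect better agreement on the shelves, but that expectation rests on little evidence.

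Where slopes diverge, I will separate each sampled temperature into its fixed cell-and-month climatology and its anomaly, then rerun the model on each. Only sampling can put a trend in the climatology, whereas the anomalies estimate local warming. I will also graph longitude by year, whatever the species show along that axis, and repeat the fit on cells towed throughout. These diagnostics may not settle the cause.

Any province that still disagrees will stay unranked. I will report its community trend for the towed locations only, note that the ships may have sampled different communities over time, and advise against cutting its monitoring on grounds of resilience.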